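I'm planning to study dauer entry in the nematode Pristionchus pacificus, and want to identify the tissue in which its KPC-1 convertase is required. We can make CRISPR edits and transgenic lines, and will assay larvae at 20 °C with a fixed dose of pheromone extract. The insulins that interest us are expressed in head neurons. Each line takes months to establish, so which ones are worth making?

Choose them knowing that the place where a secretory-pathway protein is produced can differ from the place where it works. If some escapes into the body fluid, many tissues may be adequate suppliers, especially when a transgene makes it in excess.

With lines so costly, you will be tempted to build just a head-neuron rescue and stop if it works. You would then report a neuronal requirement without knowing whether the gut could do the same job, or normally does it.

In C. elegans dauer assays, KPC-1 from the intestine can be as effective as KPC-1 from neurons. The evidence is slender, and export of the enzyme is only one possible reason. Results from other laboratories point the other way for other convertase phenotypes, where a particular neuron class rescues fully and other cells fail. Neither pattern can be assumed for Pristionchus.

I would spend the first months tagging the native gene to see where it is expressed. Next, make lines that remove it from each of those tissues separately, since these are what can establish a normal requirement. If loss of the enzyme alone has little effect, work in a background lacking a redundant insulin. Then add rescue lines, single-copy if possible, for neurons, intestine and one tissue without native expression, scoring each beside siblings that lack the transgene. Should that last tissue rescue, suspect action at a distance, and let the removal lines decide which tissue you name.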